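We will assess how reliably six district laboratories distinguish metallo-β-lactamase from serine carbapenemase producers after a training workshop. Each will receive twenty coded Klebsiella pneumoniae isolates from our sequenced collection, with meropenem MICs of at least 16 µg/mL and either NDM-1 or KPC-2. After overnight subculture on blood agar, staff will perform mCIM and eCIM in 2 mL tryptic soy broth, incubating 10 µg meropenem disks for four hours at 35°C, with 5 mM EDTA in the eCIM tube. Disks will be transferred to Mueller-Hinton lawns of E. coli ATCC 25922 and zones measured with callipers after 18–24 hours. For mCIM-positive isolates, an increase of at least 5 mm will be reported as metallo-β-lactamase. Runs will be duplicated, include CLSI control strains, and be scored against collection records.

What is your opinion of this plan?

The reagent that deserves most thought is EDTA, because it does more than strip zinc from NDM-1. It also destabilises the outer membrane and can slow Klebsiella growth, which might seem likely to make a KPC producer look inhibited. However, KPC-2 needs no metal, the loopful of cells already contains enzyme, and a leakier envelope would tend to improve its access to meropenem. False metallo-β-lactamase calls by this route are unlikely.

Some EDTA also travels with the disk onto the E. coli lawn, where it could enlarge the zone. As a rough estimate, a disk carrying 20 µL transfers 30 to 40 µg, well below the hundreds of micrograms used in combined-disk tests. It then diffuses into agar containing calcium and magnesium. That should not produce a 5 mm increase, and the KPC-positive control would reveal it if it did.

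The broth contributes zinc, which varies between lots, but 5 mM EDTA is in large excess over the micromolar amounts expected. Meropenem also leaches from the disk and decays slightly during incubation, but the interpretive cutoffs apply to this same volume, time and temperature. The carbapenemase-negative control would expose disks that had lost substantial potency.

As for the isolates, a serine carbapenemase can mask a metallo-enzyme in the same cell, but yours are sequenced and carry one or the other. Plasmid loss on antibiotic-free blood agar is unlikely to affect much of the population after one overnight passage, and it would appear as a negative mCIM rather than a switch of class. Reading eCIM only after a positive mCIM handles that correctly. Your results will describe performance on clear NDM and KPC producers, which suits a post-training assessment.

I am fairly confident that none of these risks would materially distort the comparison. The conditions and interpretation follow the standard method, so disagreements with the collection records should mostly reflect how the laboratories perform and read the test. I would go ahead as planned.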